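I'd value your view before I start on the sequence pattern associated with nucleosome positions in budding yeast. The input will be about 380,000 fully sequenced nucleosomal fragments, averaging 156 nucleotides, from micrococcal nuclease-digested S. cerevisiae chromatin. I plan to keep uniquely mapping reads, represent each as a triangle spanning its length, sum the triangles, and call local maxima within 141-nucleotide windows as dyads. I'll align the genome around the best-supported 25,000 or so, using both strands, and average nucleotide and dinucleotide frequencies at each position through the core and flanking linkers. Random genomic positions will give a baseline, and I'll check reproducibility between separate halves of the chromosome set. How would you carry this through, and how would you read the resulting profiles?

Suppose the analysis yields a strong, reproducible pattern that proves not to be a histone preference. The step invisible to both controls would be digestion. Micrococcal nuclease cuts preferentially just before A or T and degrades AT-rich DNA faster. Random positions were never cut, and both chromosome halves share the same enzyme bias.

That bias could be ignored if cuts were scattered relative to the called dyads, but the dyads are calculated from the cuts. Fragments averaging 156 nucleotides place their ends around 78 bases either side. With roughly five reads per nucleosome overall, a few ends determine each call, and choosing the best-supported peaks favours repeatedly used cleavage sites. Sharp composition features near the core boundaries are therefore very likely, and could be the strongest in the profile. Preferential survival of GC-rich fragments will also exaggerate the broad contrast between core and linker.

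A second concern is that unequal trimming shifts midpoints by several bases. This is enough to weaken a ten-base oscillation, although thousands of aligned sites should retain some of it. A weak oscillation would therefore not imply a weak rotational preference.

The analysis should proceed with added controls. Align the raw fragment ends to measure the cleavage motif, then run naked DNA, digested and size-selected comparably, through the same pipeline. Simulated fragments matched for length and end sequence are a cheaper, partial substitute. Repeat with fragments near 147 nucleotides, and compare with chemically mapped dyads if possible. Using both strands imposes reverse-complement symmetry, so symmetry provides no validation.

The expected profile has a relatively GC-rich core, AT-rich linkers, and roughly ten-base AA/TT/TA oscillations out of phase with GC dinucleotides. The interior periodicity is the most credible nucleosomal signal, and the broad contrast is probably real but inflated. Spikes around 70 to 85 bases from the dyad should be read as nuclease signatures unless independently confirmed, and excluded from any positioning model.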